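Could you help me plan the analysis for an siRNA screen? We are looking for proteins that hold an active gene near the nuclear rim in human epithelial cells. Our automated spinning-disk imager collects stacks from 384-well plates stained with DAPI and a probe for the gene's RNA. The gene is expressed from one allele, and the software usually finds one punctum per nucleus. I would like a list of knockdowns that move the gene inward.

The standard pipeline ranks wells by the distance from punctum to rim, which assumes that the RNA sits on its gene. A knockdown that makes released RNA collect centrally would score as a hit even if the gene never moved. How often transcripts gather elsewhere is poorly known, so I would proceed as follows.

1. In control cells, detect the RNA with a biotinylated probe and tyramide before any denaturation. Include RNase wells and a transcript known to stay at its locus.
2. Permeabilize again, denature, and hybridize a DNA probe for your gene in another colour.
3. In nuclei with both alleles visible, compute d = √(Δx² + Δy² + Δz²) in micrometres from the punctum's centre to the nearest allele's centre.
4. Plot the distances and count those within a resolution-based cutoff, roughly three finely spaced z-steps, that your control transcript meets. Tally nuclei with several puncta separately.
5. If many puncta are distant, replace this allele tag. If they consistently adjoin a locus, run the screen and repeat the double stain on hits, measuring position from the DNA.

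Until that confirmation, describe each hit as changing the position of the RNA focus.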